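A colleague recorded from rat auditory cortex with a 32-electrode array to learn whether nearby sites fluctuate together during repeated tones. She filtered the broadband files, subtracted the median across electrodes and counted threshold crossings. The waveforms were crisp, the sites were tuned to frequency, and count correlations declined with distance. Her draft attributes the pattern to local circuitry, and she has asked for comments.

The draft could credit circuitry with correlations created during spike detection. The median removes only what the whole array shares. Leftover background can trip several electrodes at once, and good waveforms, tuning and a decline with distance are all compatible with that.

She should measure each pair's fraction of crossings within ±0.5 ms. Chance is about the partner's rate times 1 ms. If the excess is widespread, she should whiten across channels and detect again.

From the covariance C = EΛEᵀ of her preprocessed voltages X, she forms W = E(Λ + εI)^(−1/2)Eᵀ, with a small stabilizing ε. She marks events beyond 3σ in WX, then recomputes C and W from X without them, so that the transform describes background. She applies it to all of X and detects negative crossings, starting at 6σ.

Coincidences should approach chance while most rates and waveforms hold. If rates drop, she must compare at matched rates. Support for the method is qualitative and comes from macaques, so her own comparison matters.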